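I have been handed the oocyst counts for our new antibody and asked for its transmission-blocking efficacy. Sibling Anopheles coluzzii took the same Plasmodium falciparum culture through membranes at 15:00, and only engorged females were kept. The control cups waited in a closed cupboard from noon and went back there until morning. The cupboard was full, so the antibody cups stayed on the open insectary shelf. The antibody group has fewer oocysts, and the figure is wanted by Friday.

These counts reflect both the antibody and the mosquitoes' surroundings. Darkness from a few hours before feeding until morning raises oocyst prevalence and intensity, even with matched feeding times and similar meals. My cupboard controls could therefore make a useless antibody look protective, and keeping only engorged females does not fix that. I cannot separate the two effects here. I will repeat with every cup dark for three hours beforehand, under foil during feeding and boxed for about 18 hours afterwards, then calculate 100 × (1 − treated/control).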